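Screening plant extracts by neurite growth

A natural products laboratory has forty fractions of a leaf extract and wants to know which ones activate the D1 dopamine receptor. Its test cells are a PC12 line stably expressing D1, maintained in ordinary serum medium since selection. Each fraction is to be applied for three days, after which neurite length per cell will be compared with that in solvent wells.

A direct comparison could miss active fractions. PC12 cells release dopamine, which apparently stimulates the added receptor, so even stably selected cells sprout in solvent alone. Grow and plate them with 10 µM haloperidol to block D1. The next day, wash thoroughly, since residual blocker opposes agonists. Apply fractions or solvent with 10 µM reserpine present throughout to deplete the cells' dopamine; otherwise, sprouting resumes. Score each fraction by subtracting the reserpine-plus-solvent value. These doses come from one line, so confirm that background falls and a known D1 agonist restores growth.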